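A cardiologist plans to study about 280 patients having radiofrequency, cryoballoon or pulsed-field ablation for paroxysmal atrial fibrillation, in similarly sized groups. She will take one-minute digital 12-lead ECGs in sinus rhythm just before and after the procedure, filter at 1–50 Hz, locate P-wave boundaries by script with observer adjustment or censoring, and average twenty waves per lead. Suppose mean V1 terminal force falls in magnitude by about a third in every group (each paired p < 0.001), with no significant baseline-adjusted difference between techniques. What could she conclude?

Inconsistent boundary marking deserves a look, because terminal force multiplies the depth of a small deflection by its duration, and the P-wave's end can be indistinct. Averaging twenty waves suppresses random error, though, and what remains would mostly weaken the paired comparisons. To create a one-third fall through duration alone, observers would have to trim roughly 15–20 ms from a 50–60 ms terminal phase, consistently and only after ablation. That is unlikely with script-led marking and identical filtering.

The atrium also goes through more than ablation between recordings. It experiences sedation, an hour or two of catheter manipulation, saline loading and altered autonomic input. Could that explain the fall? Fluid stretches the left atrium and would tend to increase terminal force, while irrigation and autonomic effects differ considerably between these techniques. Neither readily explains a large, similar decrease in all three. Meanwhile, the pulmonary vein sleeves and surrounding antral muscle stop contributing to late, posteriorly directed activation, which is just what V1's negative component reflects. At the second ECG, however, some cells are only stunned or swollen and may conduct again.

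She could conclude that V1 terminal force falls acutely by about a third after ablation with all three techniques, most plausibly because isolation changes left atrial activation. She detected no difference between techniques, and the adjusted confidence intervals will show how large a difference remains possible. Equivalence, lasting remodelling and freedom from recurrence are separate claims, the last two requiring follow-up.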